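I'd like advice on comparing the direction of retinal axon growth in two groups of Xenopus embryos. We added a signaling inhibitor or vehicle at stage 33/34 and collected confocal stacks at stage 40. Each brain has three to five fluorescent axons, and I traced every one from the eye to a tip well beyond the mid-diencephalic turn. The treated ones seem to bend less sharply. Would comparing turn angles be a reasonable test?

Yes, compare the angles. They give false reassurance when some axons in a densely filled tract stop at the turn and only the continuing fibers get measured. You have followed every labeled axon past that point, so your angles leave none out, and tract widths are unnecessary.

Orient the stacks consistently and conceal the group labels. Measure each axon's change in heading between fixed-length segments before and after the turn. Average within each brain, then compare groups with brains as replicates, allowing for clutch. Report the difference and its confidence interval.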